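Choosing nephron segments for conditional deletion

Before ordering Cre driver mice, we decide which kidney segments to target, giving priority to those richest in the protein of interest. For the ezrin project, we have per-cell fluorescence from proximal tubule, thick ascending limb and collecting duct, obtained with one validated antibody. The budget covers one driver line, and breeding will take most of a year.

1. Treat the existing order as provisional. Validation shows that the antibody finds ezrin, but epitope access could vary enough between segments to put the wrong one first. Normalization would preserve that mistake.
2. Stain kidneys from several mice with the original antibody plus one from a different host, preferably recognizing another region. This matters most, because a separate epitope is less likely to share the bias.
3. Titrate both, include single-antibody sections and exchange dyes, so that competition and channel effects do not confuse the comparison.
4. Measure both signals within outlines drawn from an independent marker, because outlining on ezrin favors bright cells. Subtract background.
5. Rank segments once per antibody in each mouse, since the animal is the replicate. Order the driver when the same segment leads with both, by a margin well beyond their disagreement.
6. If the leaders differ, obtain proteomics on isolated segments, because the stronger stain is not necessarily the truer one. Evidence on how common such reversals are is thin, but checking costs far less than breeding the wrong line.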